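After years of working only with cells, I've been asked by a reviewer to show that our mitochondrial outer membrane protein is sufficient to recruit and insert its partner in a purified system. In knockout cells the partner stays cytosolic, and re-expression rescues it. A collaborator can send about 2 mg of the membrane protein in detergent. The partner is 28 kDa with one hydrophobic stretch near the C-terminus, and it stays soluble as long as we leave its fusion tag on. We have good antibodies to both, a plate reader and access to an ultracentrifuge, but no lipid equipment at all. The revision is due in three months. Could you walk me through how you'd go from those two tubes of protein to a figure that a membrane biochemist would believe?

I'd reconstitute the membrane protein into liposomes, release the partner's tag in their presence, and show recruitment by flotation and insertion by carbonate resistance and protease protection. Allow a month for reconstitution, a month for assays and the rest for repeats.

Buy a hand extruder, 100 nm filters, Bio-Beads SM-2 and lipids in chloroform. Start with PC/PE/PI/PS/cardiolipin at 54:28:12:4:2 mol%, plus a trace of rhodamine-PE to follow recovery in your plate reader. Dry 5 mg in glass under nitrogen, then vacuum, hydrate in 1 ml of 20 mM HEPES pH 7.4 with 150 mM KCl, freeze-thaw five times and extrude 21 times.

Add detergent until turbidity starts to fall, then protein at one per 2,000 lipids, about 80 µg for 2.5 mg lipid if it is 50 kDa. After 30 minutes, remove detergent with three additions of beads, totalling about 30 mg per mg detergent, the last overnight at 4 °C. Float the vesicles and check incorporation and orientation by blotting and proteolysis. Make empty liposomes identically, since residual detergent can itself promote insertion.

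Mix 100 to 200 nM partner with 1 mM lipid, add the tag protease and sample over an hour at 30 °C. Adjust to 40% Nycodenz, overlay with 30% and buffer, and spin at about 200,000 g for two hours. Extract half the floated material with 0.1 M sodium carbonate for 30 minutes on ice and refloat, because aggregates would also pellet. Treat the rest with proteinase K, with and without Triton. Your antibody may miss the protected tail, so add a small C-terminal epitope and check targeting in cells.

Show reconstitution, flotation, protection and a time course from three independent reconstitutions. Compare empty liposomes, a partner lacking its hydrophobic stretch and, ideally, an unrelated membrane protein. Tail anchors can insert spontaneously, so a clear rate increase counts. If cleavage causes aggregation, load the partner onto a chaperone such as calmodulin or SGTA first.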